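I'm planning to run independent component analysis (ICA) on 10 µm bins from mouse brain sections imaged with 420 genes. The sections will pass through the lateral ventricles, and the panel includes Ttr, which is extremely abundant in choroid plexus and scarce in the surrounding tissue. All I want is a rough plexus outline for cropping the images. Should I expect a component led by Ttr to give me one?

Best answer: You are asking an algorithm to find correlated sets in very small samples, and it may hand back lone variables. With a few hundred genes, cell-sized bins often give single-gene components, probably because each bin holds too little of a cell for its genes to vary together. Anyone after cell-type signatures should begin around 40 µm and count contributors per component.

That may well happen in your run, but consider what it would cost. A component containing Ttr and a dozen companions maps to the plexus. A component containing only Ttr also maps to the plexus. You would lose the gene list, which cropping doesn't use.

So yes, expect a usable outline. Keep the 10 µm grid and draw around the high-scoring patch.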